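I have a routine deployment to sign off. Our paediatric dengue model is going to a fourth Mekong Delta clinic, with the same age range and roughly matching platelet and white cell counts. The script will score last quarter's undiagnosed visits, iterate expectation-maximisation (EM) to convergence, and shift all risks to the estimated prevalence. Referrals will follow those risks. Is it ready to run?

One part of this is imported and never tested, while another is tuned until the data fit. That arrangement makes the tuned part answer for the imported part's mistakes. It happens in memory research, where presetting how many spots attract people's recall of a dot can merge real regions and put the fitted spots in the wrong places.

We import the appearance of cases and non-cases, and tune prevalence. Roughly matching counts don't guarantee that either group is unchanged, and convergence says nothing about it. EM probably magnifies small clinic differences into sizeable prevalence errors. In dengue work it tends to land about a fifth high, which here would mean needless referrals. I could substitute the average prediction, which is typically less biased, but that also fails badly at some sites.

It isn't ready. The prevalence must come from confirmed diagnoses at this clinic. I'll ask whether recent laboratory records cover a representative set of patients. If they don't, we'll test consecutive eligible children regardless of score, aiming for 400 to get within five percentage points. That proportion replaces the EM output in the script. Before referrals depend on it, I'll check calibration on held-out confirmed children and set a local threshold.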